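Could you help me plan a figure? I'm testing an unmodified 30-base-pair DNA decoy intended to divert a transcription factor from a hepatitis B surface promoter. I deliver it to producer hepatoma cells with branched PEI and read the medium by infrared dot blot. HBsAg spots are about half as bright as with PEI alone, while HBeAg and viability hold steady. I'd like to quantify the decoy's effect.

Hold the figure until you have blotted an unrelated 30-base-pair duplex in PEI, matching backbone, dose and PEI-to-DNA mass ratio. Short DNA in branched PEI can halve secreted HBsAg without targeting, toxicity or any HBeAg change, which could explain your entire result. PEI alone, naked duplex and plasmid complexes all miss this. The evidence is limited, so measure it in your line.

Within the blot's linear range, calculate 1 − decoy/control, assuming multiplicative effects, and show both against untreated cells. Then retest both duplexes with another carrier, confirming uptake by fluorescence.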